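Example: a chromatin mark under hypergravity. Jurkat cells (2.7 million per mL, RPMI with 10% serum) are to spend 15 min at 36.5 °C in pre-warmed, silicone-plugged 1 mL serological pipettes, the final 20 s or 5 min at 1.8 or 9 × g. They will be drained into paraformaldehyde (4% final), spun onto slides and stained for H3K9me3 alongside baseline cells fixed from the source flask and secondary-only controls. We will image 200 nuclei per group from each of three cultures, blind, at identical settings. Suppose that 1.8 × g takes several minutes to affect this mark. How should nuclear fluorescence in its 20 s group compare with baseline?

If the response takes minutes, 20 seconds at 1.8 × g contributes essentially nothing, provided we fix promptly. What remains is a comparison between cells held in a pipette for 15 minutes and cells from the flask, so we should ask whether that handling could move H3K9me3.

Sealing could limit oxygen, which the demethylases need. At roughly 1 to 2 femtomoles per cell per minute, our cells consume about 40 to 80 µM of the roughly 200 µM available. That leaves them well short of hypoxia, and buffered medium should change little in pH over that time.

Could loading stress them? The pipettes are pre-warmed, the medium is unchanged, and the shear is that of ordinary gentle pipetting. Some cells will settle and fast signalling may flicker, but we would need a sizeable change in an abundant, fairly stable mark to shift whole-nucleus fluorescence. Such mild handling is unlikely to produce it.

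With matched fixation and staining, we should expect the 20 s group to look about the same as baseline, within culture-to-culture variation. A 15 minute pipette control at 1 × g would check this directly, but it doesn't alter our prediction.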